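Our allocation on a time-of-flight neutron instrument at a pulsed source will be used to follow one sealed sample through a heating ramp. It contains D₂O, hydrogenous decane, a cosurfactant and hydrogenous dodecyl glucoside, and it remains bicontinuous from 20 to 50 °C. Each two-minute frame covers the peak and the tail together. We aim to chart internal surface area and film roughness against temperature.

Automatic fitting of Kq⁻⁴exp(−q²t²) will be provisional, because sugar headgroups can apparently add intensity that understates roughness and overstates area on any instrument. For every frame, we will constrain the background independently and require a plateau in q⁴exp(q²t²)I. We will also track (d/2)(S/V)/[φ(1−φ)], where d is the Teubner–Strey period and φ the oil fraction of oil plus water. Excursions well above 6–7 will be flagged as probable overestimates. Frames with plateaus will be charted as apparent values. Those retaining a shoulder despite reasonable background and t adjustments will contribute only peak parameters.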